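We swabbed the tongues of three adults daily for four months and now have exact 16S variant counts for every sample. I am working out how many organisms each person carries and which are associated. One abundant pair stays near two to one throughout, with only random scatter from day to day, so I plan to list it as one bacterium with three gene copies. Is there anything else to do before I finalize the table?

Check what the two sequences are first. Different tongue bacteria sharing a microhabitat can hold that ratio too. Classify both against an oral reference, then BLAST each against whole genomes of both taxa and their relatives. List one bacterium if a genome holds both exactly at separate loci, ideally near two to one. List two if they fit different taxa and cross-matches differ by well over 1%. Leave a close pair without a shared genome open. Search your drifting pairs too, since shifting strain mixtures can make true copies look independent.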